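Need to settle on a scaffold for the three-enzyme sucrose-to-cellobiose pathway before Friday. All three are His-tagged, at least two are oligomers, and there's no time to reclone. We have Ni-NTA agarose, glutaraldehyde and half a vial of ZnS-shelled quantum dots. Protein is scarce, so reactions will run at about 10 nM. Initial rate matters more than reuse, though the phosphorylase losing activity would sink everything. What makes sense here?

Use the quantum dots, provided they're water-dispersible with compact ligands. His-tags bind ZnS directly, and your oligomers should bridge the dots into clusters that can channel intermediates at 10 nM. Glutaraldehyde risks inactivating the phosphorylase, while agarose slows diffusion.

- Remove imidazole and EDTA, then add the enzymes to the dots in pathway order, 10 minutes apart, at about 100 nM each. Binding is fast and tight, so order probably decides which become neighbors.
- Use 0.25, 0.5 or 1 dot per enzyme molecule, incubate for two hours at 4 °C, and dilute just before assaying.
- Compare initial cellobiose formation with identical free enzymes, keeping phosphate equal. Ordered addition doesn't always help, so also try adding dots to premixed enzymes.

First, test the phosphorylase alone with and without dots. If binding hurts it, add it after assembling the others and blocking spare surface with a His-tagged peptide or inert protein. If clustering gives no gain by Thursday, run everything free.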